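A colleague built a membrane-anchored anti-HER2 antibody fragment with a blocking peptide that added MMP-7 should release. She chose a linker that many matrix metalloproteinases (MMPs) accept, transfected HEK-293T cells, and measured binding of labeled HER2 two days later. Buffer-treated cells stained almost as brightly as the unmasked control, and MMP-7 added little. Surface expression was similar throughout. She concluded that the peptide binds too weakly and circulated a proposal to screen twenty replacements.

Keep the peptide for now, and retest it with an equally long linker cut by 3C protease, which the cells lack. HEK-293T makes its own MMP-2, -11, -15, -16 and -17, so her construct may have been almost entirely opened before harvest. If the 3C version also binds without enzyme, the screen is justified. If it stays dark, suspect the host.

In that case, complete masking calls for cells lacking all five genes. She can obtain them, or electroporate Cas9 with three guides per gene, sort single cells and sequence every locus in each candidate. This takes several weeks or more. The chosen clone should produce the unmasked fragment as well as its parent does. Adding marimastat is quicker, but she should expect it to leave residual binding.

Using expression-normalized signals, she should then calculate leak as (undigested − mock)/(unmasked − mock). Success means leak matching the 3C version and roughly full binding after MMP-7. This check matters because support for the knockout is limited and findings differ between laboratories.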